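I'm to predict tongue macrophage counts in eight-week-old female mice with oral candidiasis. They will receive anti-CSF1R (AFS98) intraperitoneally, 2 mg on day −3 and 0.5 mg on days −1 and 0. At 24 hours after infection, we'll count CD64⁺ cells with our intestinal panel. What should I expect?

Both antibody and gate define a macrophage by one molecule, on evidence from other organs. New tissues can contain other cells that meet such definitions. A supposedly neuron-specific promoter, for instance, can also label hair cells in the gerbil ear, possibly because the local vector dose is high.

So a fall in CD64⁺ cells could have me reporting macrophage loss when something else has gone. Limited tongue evidence says just that: this regimen largely removes Langerin⁺ dendritic cells, which are CD64-high, while Langerin⁻ macrophage-like cells stay near control numbers. Nobody knows why.

I'll predict that pattern and verify it. I'll include trypsin in the digest to free epithelial cells, split CD45⁺CD11c⁺MHCII⁺ cells by Langerin and CD11b, and compare absolute counts with infected, isotype-treated controls.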